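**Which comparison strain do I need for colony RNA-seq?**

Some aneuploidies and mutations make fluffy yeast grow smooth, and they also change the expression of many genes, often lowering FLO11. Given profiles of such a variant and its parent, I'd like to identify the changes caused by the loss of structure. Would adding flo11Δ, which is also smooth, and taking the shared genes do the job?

That overlap can greatly exaggerate the role of structure. FLO11 deletion affects many genes, including its upstream regulators, and can mimic variants that repress FLO11. Smoothness alone may do very little.

Add cis3Δ in the same parent, with two independent isolates per deletion. It isn't widely validated, so confirm smooth colonies and mostly intact FLO11 expression. Calculate fold changes against the parent and estimate morphology from the least responsive equally smooth mutant. Changes similarly sized across all smooth strains are your candidates. Those shared only with flo11Δ suggest reduced Flo11, provided your variant represses it.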